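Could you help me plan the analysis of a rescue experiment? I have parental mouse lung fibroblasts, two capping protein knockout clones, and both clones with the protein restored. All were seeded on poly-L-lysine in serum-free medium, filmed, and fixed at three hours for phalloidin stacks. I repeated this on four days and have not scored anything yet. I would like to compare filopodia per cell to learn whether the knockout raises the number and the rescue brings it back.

Counts like these depend on how firmly cells grip their substrate. That causes trouble on fibronectin, where knockout fibroblasts can develop excess stress fibers and focal adhesions while their filopodia phenotype stays hidden. You used poly-L-lysine without serum and fixed early, leaving little chance for matrix to accumulate. Your cells were already on a weakly adhesive surface, so your straightforward comparison is the right one and needs no new coatings.

1. Have a colleague relabel the files, and choose well-separated cells by the same criteria in every group.
2. Make projections that cover the full cell height, checking that bright knockouts have not saturated the detector.
3. Record filopodia per cell and their edge-to-tip lengths, consulting your films to exclude strands left by retraction.
4. For each day, calculate knockout minus parental and rescue minus its own knockout. Summarize these differences across days with confidence intervals.

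An increase in both clones that reverses on rescue would tie the effect to capping protein loss. Present whatever you find as the behavior on poly-L-lysine at three hours.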